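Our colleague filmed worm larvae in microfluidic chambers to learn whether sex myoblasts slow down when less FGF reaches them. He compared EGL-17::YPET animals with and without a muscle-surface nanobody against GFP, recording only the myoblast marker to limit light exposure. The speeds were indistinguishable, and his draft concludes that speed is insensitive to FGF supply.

Cell tracks look the same whether ligand loss is harmless or no ligand was lost. This nanobody can fail to catch EGL-17::YPET even though it recognises the tag and traps Wnt, so the conclusion is unsupported.

He should put the matching receptor isoform, EGL-15(5A), on body wall muscle instead. Before filming again, he should confirm sink-dependent ligand accumulation there and reduced ligand in correctly positioned myoblasts against controls of the same stage. Roughly half the cells should still reach their destination, because this sink removes only part of the supply.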